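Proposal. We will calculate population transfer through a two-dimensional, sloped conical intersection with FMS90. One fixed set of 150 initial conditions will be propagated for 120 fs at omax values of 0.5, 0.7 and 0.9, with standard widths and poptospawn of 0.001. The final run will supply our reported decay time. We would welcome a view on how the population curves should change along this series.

Review. Sampling noise is the customary complaint about such a series, but reusing the initial conditions means that differences won't come from different draws.

My concern is that the scanned parameter appears in two inequalities facing opposite ways. A convergence series makes sense when each step relaxes an approximation. If each step relaxes one restriction and stiffens another, the stiffening one can take over, and the end of the series may be its worst member.

Along your series, the duplicate filter grows more lenient while the demand for resemblance to the parent grows more severe. I expect the 0.9 run to lose useful spawns and probably to decay more slowly than the 0.5 run. I can't predict where 0.7 will fall. You would be reporting the decay time most likely to be inflated, and its norm and energy could look perfectly healthy.

Please redesign the scan around what omax does in FMS90. It is the least overlap a child may have with its parent at the spawning point, and the most it may have with existing functions once propagated backwards. High values starve the basis through the former condition, and values near 0.1 through the latter. Use 0.4, 0.5 and 0.6, and report the result from that range. Should those curves separate, tally accepted spawns and the reason for each rejection. If you retain the 0.9 run, label any slower decay as a probable artifact and keep it out of the error bar.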